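**Interpreting a negative**

Activity is undercounted whenever it becomes visible only through an additional process. A phage makes a plaque, a clear patch in a bacterial lawn, only if successive infections travel through the agar. Some phages reproduce without managing this, so their hosts are overlooked until phage numbers are measured in broth.

**Exercise**

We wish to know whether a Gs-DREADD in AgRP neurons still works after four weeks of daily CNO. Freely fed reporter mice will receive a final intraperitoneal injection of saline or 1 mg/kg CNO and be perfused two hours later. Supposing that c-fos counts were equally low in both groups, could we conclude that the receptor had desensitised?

**Solution**

Loss of function is being inferred from a distant product, which can be missing even when function is intact. Signalling here is like phage reproduction, and c-fos like the plaque. We could report desensitisation in a fully responsive animal.

The conclusion would not follow. Limited evidence indicates that even acute Gs activation in these neurons raises phosphorylated CREB (pCREB) without detectable c-fos, unlike Gq activation. The reason is unknown. Measure the percentage of reporter cells with pCREB after CNO or saline, in both chronically treated and previously untreated mice. Size the groups from a pCREB pilot, and infer a weakened response only if the CNO-induced rise is smaller after chronic treatment.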